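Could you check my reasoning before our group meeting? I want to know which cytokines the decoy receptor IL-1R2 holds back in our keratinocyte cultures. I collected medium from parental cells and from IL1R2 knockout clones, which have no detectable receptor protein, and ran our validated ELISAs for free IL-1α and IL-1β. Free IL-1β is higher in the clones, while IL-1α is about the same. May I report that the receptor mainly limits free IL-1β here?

Yes. A flat result would be suspect if you had blocked the receptor with an antibody, which can release one cytokine while leaving another bound. You would then need to test each cytokine's displacement from preformed complexes. Your clones have no receptor left to hold IL-1α, so that test is unnecessary.

Normalize to cell number, compare knockout with parental medium across independent cultures, and report each fold change with its confidence interval. Say that receptor loss raised free IL-1β without detectably changing IL-1α, whose bound pool may be small or whose clearance may be fast.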